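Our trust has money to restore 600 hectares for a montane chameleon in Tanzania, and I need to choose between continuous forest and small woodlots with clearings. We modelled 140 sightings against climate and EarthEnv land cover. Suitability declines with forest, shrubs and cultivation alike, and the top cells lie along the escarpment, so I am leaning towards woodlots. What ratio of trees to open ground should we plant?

Please don't take a planting ratio from those curves yet. EarthEnv values partly record how well several source maps agree, and steep, cloudy escarpments are often hard to classify. Unbroken forest that the maps label differently can receive the same values as a patchwork. You could end up building clearings for an animal that needs closed canopy.

First find the highest class value in every cell, using all the land classes, whether modelled or not, and omitting open water. Overlay that surface on your predictions. Then check whether sightings and top cells have lower values than your background sample, since no fixed cutoff applies.

If they do, the model cannot choose between your designs. Spend a little of the budget measuring canopy and distance to edges at sightings and comparison sites, on foot or from independent fine imagery. Base the ratio on those measurements.

Also rerun the model with climate only, and with canopy structure replacing land cover, comparing area and overlap as well as AUC. The replacement may do no better, but you will see whether your candidate sites move.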